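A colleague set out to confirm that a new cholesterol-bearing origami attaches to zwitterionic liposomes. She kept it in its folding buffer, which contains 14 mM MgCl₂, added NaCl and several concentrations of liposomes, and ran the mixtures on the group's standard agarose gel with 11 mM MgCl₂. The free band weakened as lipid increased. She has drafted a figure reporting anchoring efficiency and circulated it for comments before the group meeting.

The figure cannot yet distinguish anchoring from adsorption. Magnesium bridges DNA to zwitterionic headgroups, so origami without cholesterol might produce a similar pattern. The added NaCl offers no guarantee, because it disperses in the wells just as the sample meets more magnesium. The essential revision is to repeat the experiment with magnesium absent from every solution, including the gel and running buffer.

1. Transfer anchored and anchor-free origami into 50 mM HEPES, 500 mM NaCl, pH 7.6. Give each five 400 µL washes on a prerinsed 100 kDa filter, at 1,500 × g for about two minutes per wash. Dilution alone can leave millimolar magnesium.
2. Inspect folding by atomic force or electron microscopy. If it has suffered, try more NaCl, then the least magnesium that preserves it, repeating the anchor-free control each time.
3. Make the liposomes in the same buffer.
4. Combine a fixed origami concentration, initially 2–5 nM, with 0, 10, 25, 50, 250 and 500 µM lipid. Include anchor-free origami at 0 and 500 µM. Allow an hour at room temperature, extending this if binding is still growing.
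5. Cast and run 1.5% agarose in magnesium-free 0.5× TAE, at about 65 V for 90 minutes in an ice-water bath.
6. Report 1 − I/I₀ as the fraction bound, taking I from the free band with lipid and I₀ from the band without it.

Accept the values only if the anchor-free origami does not shift and the anchored origami forms a defined band that shifts progressively. To gauge the artifact, rerun the anchor-free pair with 10 mM MgCl₂ in the sample, gel and tank.

These checks matter because support for the procedure is qualitative and findings elsewhere are mixed. The caption should claim only membrane association, since insertion would require dye influx or current recordings.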